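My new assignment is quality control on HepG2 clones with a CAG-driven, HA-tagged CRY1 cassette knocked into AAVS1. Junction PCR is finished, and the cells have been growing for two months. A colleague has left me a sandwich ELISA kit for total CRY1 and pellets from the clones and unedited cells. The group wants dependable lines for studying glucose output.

The ELISA will add native and tagged CRY1 together. Must that sum rise? These cells retain CLOCK-BMAL1, so continuous CRY1 should suppress the native gene and deplete PER, which normally protects CRY1 from breakdown. A good clone could read below unedited cells despite a large excess of transcript. I therefore can't let the kit decide who gets tested further.

I'll blot for HA and carry forward anything full-length, however weak. For all of those, I'll measure DBP by 2^(−ΔΔCt) against identically cultured controls, with a reference such as TBP once I've checked its stability. GAPDH is unsuitable because CRY can repress glycolysis. Repeatable DBP reduction beyond control scatter will drive my ranking, supported by lower PER1 and PER2 and higher BMAL1. Glucose output stays out of it.

A low ELISA value will prompt checks for mRNA silencing and tag interference with antibody binding. The protein drop is not well established, so I'll look for agreement between separate clones without insisting on it. My report will claim increased activity.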